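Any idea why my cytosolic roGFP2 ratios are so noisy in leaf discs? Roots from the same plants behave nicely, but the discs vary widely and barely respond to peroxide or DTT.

My best bet is that leaf autofluorescence is swamping the sensor, especially with 405 nm excitation, where reduced roGFP2 is dim. That would give both noisy ratios and a flattened response while sparing roots. Run matched wild-type discs, subtract their signal in each channel before dividing, and collect emission at about 505 to 530 nm. If sensor discs aren't severalfold above wild type, use younger leaves or a brighter line, and check for patchy silencing.

Poor penetration is the next suspect, since the cuticle and air spaces keep reagents out of floating discs. Gently vacuum infiltrate with buffer, 10 mM DTT or 100 mM peroxide, all fresh, and read after 15 to 30 minutes. Leaves destroy peroxide quickly, so 1 to 2 mM dipyridyl disulfide gives a more dependable oxidized endpoint. The cytosolic sensor is already almost fully reduced, so little response to DTT is normal.

Wounding adds scatter too. Use a sharp punch, avoid major veins, and rest the discs on buffer for a few hours or overnight under consistent lighting.

To separate these, compare floated and infiltrated discs from both genotypes in one run. Similar raw signals in both genotypes implicate background, whereas rescue by infiltration implicates access. Expect roughly a fourfold or greater range between endpoints with 405/488 excitation. If the discs still disappoint, image the epidermis by confocal, masking out the chloroplasts.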